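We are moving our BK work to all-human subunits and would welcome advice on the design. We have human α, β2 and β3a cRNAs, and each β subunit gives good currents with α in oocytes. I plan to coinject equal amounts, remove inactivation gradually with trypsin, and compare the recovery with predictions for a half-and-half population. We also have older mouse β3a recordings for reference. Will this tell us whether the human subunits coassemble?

Calibrate the competition before assuming half of each. Good expression alone does not predict incorporation in a mixture. Mouse β3a works at low doses, yet human β2 almost completely masks it at equal doses. That advantage, roughly fourfold or more, is unexplained and may differ for your pair.

Keep β2:α near 1:1. Try your equal mix alongside 4-, 8-, 12- and 24-fold excesses of β3a, using one oocyte batch and cRNAs made in parallel. Shift the range if it misses intermediate behavior.

Record new single-β controls, because human β3a inactivates more slowly and less completely than mouse β3a. Measure their digestion time constants, τ2 and τ3, allowing for current present before digestion. The test works only if these differ clearly.

For injected amounts Q2 and Q3, write the effective β2 share as p = sQ2/(sQ2 + Q3). With a = exp(−t/τ2) and b = exp(−t/τ3), fractional recovery is [1 − pa − (1 − p)b]^4 for random mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Confirm that your controls support the fourth power, then fit each model to every ratio together with only s free. Compare the residuals at each ratio.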